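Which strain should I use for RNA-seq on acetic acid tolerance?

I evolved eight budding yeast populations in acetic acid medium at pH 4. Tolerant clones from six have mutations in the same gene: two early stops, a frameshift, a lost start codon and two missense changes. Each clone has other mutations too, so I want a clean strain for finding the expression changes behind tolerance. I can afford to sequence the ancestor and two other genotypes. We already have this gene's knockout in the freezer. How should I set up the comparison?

**Best answer**

Spend those two slots on an early stop and a missense allele, each rebuilt exactly at the native locus of your ancestor.

Your mutation list makes the knockout look like a fair substitute, but even stops, frameshifts and start losses may leave residual or altered function. A deletion can be more sensitive than wild type under the very stress that selected those alleles. You could end up explaining tolerance with the transcriptome of a sensitive strain. Deletions often do match, and the frequency of exceptions is unknown, so check before making libraries.

Leave the surrounding sequence intact, and give the ancestral control any marker you insert. Spot tenfold dilutions of the ancestor, both reconstructions, their evolved clones and a deletion in the same background on your exact pH 4 selection medium and on unstressed medium. Another acid or a stress reporter won't do, because strains can agree there and still behave oppositely under selection.

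Sequence the reconstructions that match their evolved clones. If they fall short, backcross those clones to find the other contributors first.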